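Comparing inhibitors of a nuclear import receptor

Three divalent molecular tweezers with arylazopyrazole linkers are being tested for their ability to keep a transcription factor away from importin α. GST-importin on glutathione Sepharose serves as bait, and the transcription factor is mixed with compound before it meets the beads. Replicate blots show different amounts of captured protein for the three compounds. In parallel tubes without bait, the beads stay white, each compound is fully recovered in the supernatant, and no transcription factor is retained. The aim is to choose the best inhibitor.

Read these pull-downs in the ordinary way. Divide each prey band by its bait band, express the result relative to the solvent control, and choose the compound that reproducibly leaves the least prey.

Tweezers of this type can adsorb to glutathione Sepharose, which hides inhibition by depleting compound or tethering prey. When that happens, they must be compared in solution by fluorescence anisotropy. Here, however, the bait-free tubes show that every compound stays dissolved and none holds prey on the resin. The bands therefore reflect competition, and no replacement assay is needed.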